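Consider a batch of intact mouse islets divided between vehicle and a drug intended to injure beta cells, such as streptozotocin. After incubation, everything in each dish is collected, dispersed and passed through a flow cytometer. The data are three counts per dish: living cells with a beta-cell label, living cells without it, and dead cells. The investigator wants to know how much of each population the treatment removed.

Suppose a cell type makes up a living fraction f of all cells in vehicle, and treatment spares a proportion s. With dead cells counted and recovery equal, its treated fraction is L = f × s. Hence s = L/f, without classifying dead cells, which can lose their label.

Calculate s for both types. Selectivity means that beta s falls while non-beta s stays near one. GLUT2 uptake cannot fix the latter at one: with 16 hours of streptozotocin, expect selectivity around 1 mM, but both values near zero at 1.5 mM. Evidence is limited, so titrate locally.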